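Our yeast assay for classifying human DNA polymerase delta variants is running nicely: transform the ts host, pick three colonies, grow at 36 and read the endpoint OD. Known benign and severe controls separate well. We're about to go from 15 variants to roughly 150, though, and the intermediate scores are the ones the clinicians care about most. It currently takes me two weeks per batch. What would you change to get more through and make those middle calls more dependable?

I would switch from endpoint OD to growth rates in 96-well format, and check the intermediate variants in a host without the ts protein. Endpoints let slow strains catch up, while residual ts polymerase may compete for partner subunits and make a weakly binding variant look worse than it is, which well-separated controls would not reveal.

1. Batch the construction. Order sequence-verified variants in one CEN backbone, do lithium acetate transformations in plates, and freeze arrayed glycerol stocks so that repeats skip transformation.

2. Record curves. Preculture at 25, dilute to about OD 0.02 in 150 microlitres, and read every 10 to 15 minutes at 36 for 24 to 48 hours. Fit after the empty vector has stopped growing. If reader time is limiting, use an incubator and take several reads before wild type saturates.

3. Replicate across days. Run three transformants on each of two days, with shuffled positions and medium in the edge wells. At 16 variants plus controls per plate, that is about 20 plates.

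4. Put wild type, empty vector and two reproducibly intermediate variants on every plate. Scale scores between the first two, and use the intermediates to spot temperature drift.

5. Retest the middle group, and any low scorers at subunit interfaces, by 5-FOA plasmid shuffle in a pol3 deletion, or by integration as the sole copy, which also removes copy number variation. Blot for protein. A ts host can bias scores either way or not at all, so try this on your existing 15 first, with both hosts at 36. If the rankings change much, make the shuffle your primary assay.

6. Set thresholds before unblinding. Use at least 11 classified benign and pathogenic controls, the ClinGen benchmark for moderate evidence, and report confidence intervals, calling anything that spans a threshold indeterminate.

Normal growth does not clear a proofreading variant, because cancer-associated exonuclease mutants often grow well. Add a CAN1 fluctuation assay for those, with about 12 cultures each, before reporting them as functionally normal.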